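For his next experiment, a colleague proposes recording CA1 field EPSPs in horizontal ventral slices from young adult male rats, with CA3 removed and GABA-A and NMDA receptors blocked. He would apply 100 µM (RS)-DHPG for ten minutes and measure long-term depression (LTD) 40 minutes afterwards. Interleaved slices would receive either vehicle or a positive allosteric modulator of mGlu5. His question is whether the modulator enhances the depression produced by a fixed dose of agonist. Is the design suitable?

In slices like these, 100 µM DHPG produces roughly half of the greatest possible LTD. That causes trouble when an investigator reports the result as total capacity, or claims that two groups have different ceilings. Such claims need a concentration–response curve extending to 1 mM, because a single submaximal response reflects both capacity and sensitivity.

His question is whether a modulator increases the response to a fixed dose. For that purpose, starting about halfway up is an advantage, since the vehicle slices will show clear depression and the treated slices will have room to show more. Raising DHPG to 1 mM would bring both groups near the ceiling and could conceal the enhancement he is looking for. An increase that came entirely from greater agonist sensitivity would still be a valid positive answer, so he has no need to separate sensitivity from capacity.

The design suits the question. He should go ahead at 100 µM, draw both sets of slices from the same ventral levels, and compare percentage LTD between modulator and vehicle.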